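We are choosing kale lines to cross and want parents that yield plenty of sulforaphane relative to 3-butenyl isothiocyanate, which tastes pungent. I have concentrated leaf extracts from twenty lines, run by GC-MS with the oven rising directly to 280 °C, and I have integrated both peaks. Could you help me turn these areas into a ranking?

Check the sulforaphane areas before ranking. During minutes in a hot column, it can decompose into your pungent compound, forming a broad hump just before sulforaphane that both integrations miss. Rerun with the oven held at 150 °C until sulforaphane finishes eluting. Use a 225 °C inlet split 20:1 and a 250–290 °C transfer line, since cooling these further gains little. How much your column loses is uncertain, so follow m/z 113 throughout a pure standard's run. When no hump remains, calibrate both compounds and rank the new ratios.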